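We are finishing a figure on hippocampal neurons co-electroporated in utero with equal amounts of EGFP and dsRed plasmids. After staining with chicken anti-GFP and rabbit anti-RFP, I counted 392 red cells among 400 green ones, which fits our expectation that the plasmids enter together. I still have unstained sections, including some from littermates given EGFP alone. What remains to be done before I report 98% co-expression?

Stain those littermate sections first, using both primaries and your original secondaries and imaging settings. Rabbit anti-RFP sometimes recognizes EGFP itself and could give 98% overlap even with little true co-expression, so matching your expectation proves nothing.

If the littermates' green neurons remain red-negative at every brightness, your count stands. If they appear red, omit anti-RFP to see whether it is responsible. If it is, recount using a replacement that passes the same test, or use native dsRed in sections never exposed to anti-RFP, which may undercount dim neurons.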